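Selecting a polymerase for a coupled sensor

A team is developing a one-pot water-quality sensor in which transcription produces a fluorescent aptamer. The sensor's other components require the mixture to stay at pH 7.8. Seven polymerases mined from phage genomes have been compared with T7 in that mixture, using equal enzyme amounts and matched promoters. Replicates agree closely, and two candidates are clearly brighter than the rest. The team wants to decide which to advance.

Screening only near pH 8 can mislead when the final buffer is adjustable, because some phage polymerases produce severalfold more RNA around pH 6.5. Here the sensor must operate at 7.8, so the existing assay already measures the performance that matters. An acidic optimum would offer no usable gain, and no pH series is needed.

Rank the enzymes in the ordinary way. Subtract the blank from each mean signal and divide by the blank-subtracted T7 signal at pH 7.8. Advance the two leaders and confirm their transcripts on a denaturing gel.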